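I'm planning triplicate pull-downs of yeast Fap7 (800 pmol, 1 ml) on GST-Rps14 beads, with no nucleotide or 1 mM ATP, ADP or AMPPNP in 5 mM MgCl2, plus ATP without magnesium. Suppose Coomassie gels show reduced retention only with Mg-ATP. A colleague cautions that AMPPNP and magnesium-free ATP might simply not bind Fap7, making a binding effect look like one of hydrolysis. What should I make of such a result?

Fap7 is an adenylate kinase family protein with a P-loop that grips the nucleotide's phosphates, while other contacts hold the adenine. In such enzymes, magnesium is needed chiefly for catalysis, and ATP generally binds without it. AMPPNP keeps nearly the same contacts but resists cleavage.

Could both nevertheless fail to bind? Your Fap7 is at 0.8 µM, so 1 mM nucleotide will not be depleted, and occupancy depends on affinity. Dissociation constants for such sites are typically in the micromolar to low hundreds of micromolar range. As a rough illustration, even 200 µM would give over 80% occupancy. Your colleague's explanation requires two chemically different changes each to weaken binding well into the millimolar range, which is unlikely.

I would therefore take reduced retention only with Mg-ATP as good evidence that hydrolysis loosens the Fap7–Rps14 complex. The lack of an ADP effect adds that simply supplying the product is insufficient. Quantify Fap7 relative to GST-Rps14 in each lane across the triplicates, and report that the result supports hydrolysis-dependent release.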